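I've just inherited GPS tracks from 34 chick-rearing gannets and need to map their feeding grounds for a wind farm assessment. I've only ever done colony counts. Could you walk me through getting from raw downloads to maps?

I'd use R to identify foraging locations, then map their density.

1. Back up the downloads and combine them into bird ID, UTC time, latitude and longitude. Check deployment dates and fix intervals.
2. Plot every track. Remove duplicates and speeds above about 110 km/h, and project into metres.
3. Split trips with track2KBA, excluding fixes within about 2 km of the colony to remove nest attendance and rafting. Flag incomplete trips.
4. Resample to a common interval, ideally one or two minutes if recorded that often, without bridging long gaps.
5. Fit a three-state hidden Markov model in moveHMM. Fast, straight movement suggests commuting, tortuous movement foraging, and slow drift resting. Check several trips by eye. Gannets rarely feed at night, so nocturnal foraging suggests misclassification. If wide, looping flights are labelled commuting, you may be missing broad searching and understating the feeding grounds. Try a second search state and, if it makes sense on the tracks, map both as probable foraging.
6. Calculate foraging kernel densities per bird, starting with 5 to 10 km smoothing, then average them so long deployments don't dominate.
7. Map the 50% (core) and 95% contours over the wind farm footprint, and check sample representativeness in track2KBA.

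If the model struggles, speed and turning thresholds are a reasonable fallback. If the tags recorded dives, map those instead.

Map commuting routes too, since they matter for collision and barrier effects, and state that your maps cover only chick-rearing adults in the years tracked.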